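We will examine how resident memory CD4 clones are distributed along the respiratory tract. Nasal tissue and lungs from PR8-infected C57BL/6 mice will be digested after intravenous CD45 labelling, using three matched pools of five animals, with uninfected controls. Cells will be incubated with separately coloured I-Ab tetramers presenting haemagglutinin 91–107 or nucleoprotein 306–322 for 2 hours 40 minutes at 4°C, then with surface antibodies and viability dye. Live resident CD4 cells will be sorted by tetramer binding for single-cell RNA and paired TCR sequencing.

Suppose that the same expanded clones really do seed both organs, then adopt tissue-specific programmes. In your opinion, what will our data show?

I start with what identifies a clone, which is its paired TCR nucleotide sequence. That stays fixed wherever the cell settles, while its transcriptome can change. Because the nose and lung pools come from the same animals, sister cells can appear in both samples. Pooling dilutes individual clones, but expanded ones should remain visible.

Could nonspecific tetramer binding or imperfect sorting mislead me? Some background is likely, but viability gating, uninfected controls and exclusion of cells binding both colours should keep it small. Stray cells would mostly contribute singletons or an occasional discordant member of a clone. Contamination would have to be extensive to obscure repeated clones with consistent specificity, and a wrong antigen label would still not erase a sequence match between organs.

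I also wonder whether preparation could rewrite the programmes. Tetramers engage the TCR, but at 4°C signalling and transcription are largely arrested, so the long incubation should induce little. Cold staining may miss weak binders, narrowing the repertoire in both organs alike. Warm digestion can induce Fos, Jun and heat-shock genes, which I would discount, but it is unlikely to erase broad tissue differences.

I therefore expect the data to show the pattern you propose. Many of the larger clonotypes will occur in both nose and lung within a matched pool, each binding the same tetramer at both sites, with little exact sharing between pools. Their frequencies may differ between organs, and many small clones will appear in only one through limited sampling. Members of a shared clone will retain a common residency signature but differ by tissue, resembling their unrelated neighbours in those tissue-associated genes. That would support common ancestry with local specialisation, although this snapshot alone would not establish whether the differences arose before or after entry.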